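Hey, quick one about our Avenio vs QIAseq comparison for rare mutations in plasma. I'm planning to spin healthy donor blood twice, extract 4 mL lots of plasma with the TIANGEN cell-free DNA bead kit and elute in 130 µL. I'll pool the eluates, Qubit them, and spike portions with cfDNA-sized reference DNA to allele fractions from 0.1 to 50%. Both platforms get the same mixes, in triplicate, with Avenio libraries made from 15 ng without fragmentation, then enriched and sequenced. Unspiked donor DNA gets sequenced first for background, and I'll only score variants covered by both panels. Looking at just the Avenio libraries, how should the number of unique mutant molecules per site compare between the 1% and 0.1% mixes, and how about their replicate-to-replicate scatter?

At about 3.3 pg per haploid genome, 15 ng contains roughly 4,500 copies of each site. That puts about 45 mutant molecules into a 1% library and 4.5 into a 0.1% library. The TIANGEN beads could give a different yield or size profile from Avenio's own extraction, but both mixes come from one pool, are spiked after extraction and are loaded at the same mass, so that won't appreciably shift their ratio.

If roughly half the molecules survive library preparation and get sequenced, you'll see about 22 and 2 per site. Counts this small follow approximately Poisson statistics, so the coefficient of variation is one over the square root of the mean, or roughly 20% and 70%. Around one in ten site measurements at 0.1% would contain no mutant molecule at all.

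So expect about ten times as many unique mutant molecules at 1%. Their absolute standard deviation will be about three times larger, but relative to the mean, the 0.1% replicates will be about three times noisier.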